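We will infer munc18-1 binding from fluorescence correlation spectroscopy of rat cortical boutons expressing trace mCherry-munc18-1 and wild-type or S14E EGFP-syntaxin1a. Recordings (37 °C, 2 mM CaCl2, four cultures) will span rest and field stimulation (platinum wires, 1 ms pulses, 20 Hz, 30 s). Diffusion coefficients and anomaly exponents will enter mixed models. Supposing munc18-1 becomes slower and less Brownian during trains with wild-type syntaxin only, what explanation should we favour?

The informative detail is that the slowing is absent with S14E. Field stimulation could alter apparent diffusion through calcium entry, pH changes, vesicle movement or slight heating and focal drift. However, S14E boutons receive the same pulses in the same medium, and we measure the same mCherry-munc18-1 probe in them. A general physical or optical disturbance should therefore appear in both groups, and would not explain a change confined to wild-type syntaxin.

We will favour an activity-dependent increase in munc18-1 association with membrane-anchored syntaxin1a. Binding would lower the diffusion coefficient, and confinement at membrane sites would lower the anomaly exponent. Because S14E mimics phosphorylation beside the syntaxin N-terminal peptide and weakens its contact with munc18-1, loss of the response would implicate that binding mode.

The deciding statistic will be the interaction between construct and stimulation for each measure, with boutons nested within cultures. If the wild-type shift clearly exceeds the S14E shift, we will interpret it as recruitment of munc18-1 to syntaxin1a during activity, dependent on the N-terminal interaction.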